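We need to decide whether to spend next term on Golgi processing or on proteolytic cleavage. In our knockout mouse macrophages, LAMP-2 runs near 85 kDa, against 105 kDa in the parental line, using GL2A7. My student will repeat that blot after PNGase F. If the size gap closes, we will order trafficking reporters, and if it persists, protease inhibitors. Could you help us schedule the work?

The clone is what catches my eye. GL2A7 is liable to stop detecting mouse LAMP-2 after PNGase F, so your deciding experiment will probably give two blank lanes. These cannot tell you whether the gap has closed, and they could send you after proteases by looking like degradation.

Start by obtaining an antibody shown to bind the deglycosylated protein. If it targets the cytoplasmic tail, confirm that your macrophages express the matching isoform.

Next, pilot both antibodies on parental lysate with and without digestion. The evidence for signal loss is limited and labs disagree, so you need your own answer.

Then digest both genotypes, giving each a mock reaction with identical heating and incubation. Probe with the validated antibody, and confirm enzyme activity by following LAMP-1 with C54H11.

Place your order only after that blot. Convergence around 40-50 kDa indicates different N-glycosylation and justifies examining Golgi processing. A gap that survives complete digestion leaves cleavage possible, along with other explanations such as altered O-glycans.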